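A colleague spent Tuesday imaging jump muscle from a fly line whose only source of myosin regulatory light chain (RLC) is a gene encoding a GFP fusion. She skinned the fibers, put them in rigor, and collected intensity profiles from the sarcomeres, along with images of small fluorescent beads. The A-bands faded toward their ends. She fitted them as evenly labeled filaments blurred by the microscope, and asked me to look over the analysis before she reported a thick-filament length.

Most people would start with an evenly labeled filament, and here that is the right choice.

I would have objected if she had soaked labeled RLC into rigor fibers and replaced only part of the native pool. Protein delivered that way tends to collect outside filament overlap, probably because those sites are easier to reach. Each zone then needs its own label density. Labs disagree about that bias, so it should be checked in any exchanged preparation.

Her flies, however, make all their RLC with the tag attached. It was on the myosin before the fibers were skinned, and rigor came afterward. Entry from a bath played no part in where it ended up.

She should keep her analysis. The beads give the point spread function, which she convolves with two uniform arms separated by a bare zone. She then fits arm length, amplitude and background, and reports the tip-to-tip distance. Blur is expected to soften the ends. If the usual inspection of residuals shows no pattern, the length is ready to report.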